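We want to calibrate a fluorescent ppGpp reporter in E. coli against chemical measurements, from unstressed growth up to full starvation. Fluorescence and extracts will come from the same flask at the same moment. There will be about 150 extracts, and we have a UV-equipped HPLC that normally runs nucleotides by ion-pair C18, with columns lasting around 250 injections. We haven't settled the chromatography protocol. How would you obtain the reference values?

Culture-to-culture variation is what usually troubles a calibration, but your paired sampling takes care of that.

Consider instead that your reference method must stay constant through a long succession of dirty samples. Traces that are retained at each pass add up, and they can ruin the measurement of one strongly binding compound while the equipment still seems sound. A calibration then inherits the error.

On C18, ppGpp can separate into overlapping sharp and flat components by injection 30–50, probably because divalent metals collect there. Integrating the sharp part would give low reference values for later extracts, making an honest reporter look noisy or nonlinear.

If you use C18, build in an EDTA wash about every 20–25 injections. Check that the column tolerates pH 8, rinse with 20 mL of 5% acetonitrile, flush with 20–30 mL of 50 mM EDTA at pH 8.0, and rinse with 30 mL of 5% acetonitrile. Then do the organic wash and reload the ion-pair reagent. Monitor ppGpp itself every ten runs.

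Your unstressed samples may be undetectable even so, which you should test by spiking at the expected level. If that fails, take your ppGpp values from a separate run on a 5 µm, 150 × 4.6 mm strong anion-exchange column. Use 0.36 M ammonium phosphate, pH 3.4, with 2.5% acetonitrile at 1.5 mL/min, detect at 252 nm, and harvest about five OD600 units for each basal measurement.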